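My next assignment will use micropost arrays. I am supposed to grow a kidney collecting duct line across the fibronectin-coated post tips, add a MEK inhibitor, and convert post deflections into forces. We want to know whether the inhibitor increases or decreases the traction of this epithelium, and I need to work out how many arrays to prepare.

The natural first move is to grow treated and control sheets to the same coverage and compare them. That would tell me about one state, but I am being asked for a general direction.

On fibronectin-coated 25 kPa gels, a ureteric bud line treated with U0126 pulls less than controls at about 80% confluence and more at 100%. Its controls pull nearly three times harder at the lower coverage, while treated cells stay flat. That reversal is neither established nor excluded for collecting duct cells on posts, so measuring both states is my starting point.

1. I'll find two seeding densities that reach about 80% and 100% on the same day.
2. I'll seed both from one passage onto one batch of arrays, so that a difference between culture runs cannot pass for an effect of coverage.
3. At each density I'll apply vehicle or inhibitor, keeping culture time and exposure equal.
4. I'll image all four conditions in one session and file open and closed fields separately. Averaging them could erase opposing effects.
5. I'll multiply each deflection by the post's spring constant to get force, and divide by the array area per post to get traction. Then I'll take the root mean square over cell-covered posts only.
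6. I'll count cells per area to see whether matched coverage conceals unequal crowding.
7. I'll repeat with independent cultures and plot the four absolute values, checking both the drug effect at each coverage and which group differs between coverages.

If the direction agrees, I can say that it holds in both states. If it flips with only the controls moving, I'll report that pattern without calling the treated cells generally more contractile. With duplicate arrays for four conditions, I'll prepare eight per run.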